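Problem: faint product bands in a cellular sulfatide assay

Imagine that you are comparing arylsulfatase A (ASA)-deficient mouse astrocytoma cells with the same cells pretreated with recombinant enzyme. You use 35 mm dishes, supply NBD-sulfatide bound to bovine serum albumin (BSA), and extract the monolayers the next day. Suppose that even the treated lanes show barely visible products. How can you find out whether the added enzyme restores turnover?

Most people first raise the scanner gain or spot more extract. Neither gets more substrate to the cells or recovers products discarded with the medium.

Change the carrier instead. In this deficient line, FuGENE HD triples or quadruples cell-associated label relative to BSA. Lipofectamine 2000, TurboFect and ExGen 500 all fall short of it. Also save the chase medium, which in human fibroblast cultures yields much brighter product bands than the cells.

1. Prepare subconfluent dishes, including untreated deficient cells and a known ASA-positive control.
2. For each dish, dissolve 5 nmol NBD-sulfatide in 1.5 µL methanol. Mix in 1.5 µL FuGENE HD and add the mixture to the medium.
3. Incubate for 6 hours at 37 °C. Wash, add fresh medium, and chase for 18 hours.
4. Collect that medium. Extract the monolayer too, since astrocytoma cells need not distribute their products as fibroblasts do.
5. Condition a 2 mL C18 column with 1 mL methanol and then twice with 1 mL water.
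6. Apply the medium, wash four times with 1 mL of 4 mM hydrochloric acid, and elute with 6 mL chloroform/methanol (1:1).
7. Dry the eluate and redissolve it in 200 µL of the same solvent.
8. Run both fractions on a thin-layer plate in chloroform/methanol/acetic acid (190:9:1), alongside NBD-labeled sulfatide, galactosylceramide and fatty acid.
9. Scan with excitation at 473 nm and emission at 537 nm.

A brighter sulfatide band says nothing about breakdown, and part of it may be lipid clinging to the outside of the cells. Fatty acid is also insufficient evidence, as mouse macrophages and microglia release it even without ASA. Conclude that turnover is restored if treated cultures produce clearly more galactosylceramide than untreated ones.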